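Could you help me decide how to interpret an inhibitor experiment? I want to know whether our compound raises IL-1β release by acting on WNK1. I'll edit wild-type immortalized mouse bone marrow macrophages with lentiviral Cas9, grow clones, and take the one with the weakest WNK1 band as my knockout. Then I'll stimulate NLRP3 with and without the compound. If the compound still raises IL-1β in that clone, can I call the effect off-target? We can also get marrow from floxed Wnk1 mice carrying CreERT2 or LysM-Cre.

No, because you should expect that clone to contain WNK1. In these macrophages, editing and cloning fail to recover nulls while the NLRP3 inflammasome is intact. Your weakest band could well belong to a heterozygote, in which the compound still has a target.

The obstacle depends on the NLRP3–ASC–caspase-1 pathway. Pyroptosis is the likely fate of the nulls, but poor expansion hasn't been excluded. Starting from cells without NLRP3, ASC or caspase-1 makes roughly a fifth of clones null, but it also removes your readout. I would use the marrow instead.

1. Differentiate primary macrophages from homozygous floxed CreERT2 mice and from floxed littermates without Cre.
2. Give both cultures 0.02 mg/mL 4-hydroxytamoxifen for 48 hours, and keep vehicle-treated wells alongside. Standard cultures from homozygous floxed LysM-Cre mice also work and need no induction.
3. Immunoblot parallel wells for WNK1. Use a 4–20% gradient gel and transfer at 20 V for 16 hours at 4 °C. The control lane must show a clear band before you trust an empty one.
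4. Assay the cultures promptly, without cloning, since their long-term growth isn't established. Prime with LPS, add compound or vehicle, and apply your NLRP3 stimulus.
5. Include a submaximal stimulus. WNK1 loss itself increases inflammasome activation, and a saturated response could conceal a further effect of the compound.
6. Measure IL-1β and compare compound with vehicle within each genotype, repeating with cells from separate mice.

If the compound raises release in controls but adds nothing in depleted cells that still have room to respond, that supports action through WNK1. If substantial protein remains, improve the deletion before interpreting anything. Conclude that the compound has an off-target effect only if it still raises IL-1β in cells shown to lack WNK1.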